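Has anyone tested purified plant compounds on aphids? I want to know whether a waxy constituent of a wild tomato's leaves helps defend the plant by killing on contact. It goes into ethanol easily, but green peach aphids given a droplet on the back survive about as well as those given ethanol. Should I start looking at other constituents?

First add 0.01% Tween-80 to the ethanol for every dose and control, leaving the doses unchanged. Fully dissolved lipophilic compounds can enter insects so poorly without surfactant that they look ten or more times weaker, or entirely inactive. Evidence outside psyllids is sparse, so run your original solutions alongside with their own control, and check that the Tween vehicle kills under 10% of aphids. If the compound kills only with Tween, delivery was masking its toxicity. If neither version works, try other solvents or higher doses next.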